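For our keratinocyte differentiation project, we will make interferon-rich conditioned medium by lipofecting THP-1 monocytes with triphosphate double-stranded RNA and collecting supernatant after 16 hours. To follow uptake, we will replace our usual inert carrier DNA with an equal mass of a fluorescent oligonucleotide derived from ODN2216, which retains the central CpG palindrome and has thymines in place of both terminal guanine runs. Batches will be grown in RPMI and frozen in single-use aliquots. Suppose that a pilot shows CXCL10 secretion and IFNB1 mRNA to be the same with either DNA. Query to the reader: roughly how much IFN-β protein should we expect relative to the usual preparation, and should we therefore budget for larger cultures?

The weak point in this substitution would be treating a relative of ODN2216 as inert, so its sequence deserves the first look. The parent is a strong interferon inducer in plasmacytoid dendritic cells, but that potency depends on the guanine runs assembling into higher-order structures. Replacing both with thymines removes that route. The palindrome can still pair, but a short duplex without guanine-rich ends is a poor cGAS ligand, and THP-1 cells generally make little interferon through TLR9. Any substantial extra stimulation should also have appeared in the IFNB1 measurement.

Equal mass means many more DNA molecules, but roughly the same negative charge competing for lipid. The fluorophore and backbone chemistry could still alter the complexes and hence RNA delivery. Unchanged IFNB1 mRNA argues that any such effect is too small to matter.

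The more serious objection is that transcript is not protein. Transfected single-stranded DNA could stress the cells or depress translation, leaving normal message but less cytokine. Had the pilot measured only RNA, I would press this. However, CXCL10 was measured as secreted protein, and it would be expected to fall with a general loss of translation, secretion or viable cells. It can be induced directly through IRF3, so it is not an interferon assay, but a hidden shortfall would require a defect selective for IFN-β. Nothing in this design points to one.

Finally, the medium carries RPMI calcium and residual RNA complexes to the keratinocytes, and freezing may cost some activity. These features are shared with the usual preparation and do not change the relative yield.

Expect about the same amount of IFN-β protein as usual, a ratio near one, and do not budget for larger cultures. I am fairly confident of this, although it is an inference from matching transcript and intact secretion. Proceed at the existing scale.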